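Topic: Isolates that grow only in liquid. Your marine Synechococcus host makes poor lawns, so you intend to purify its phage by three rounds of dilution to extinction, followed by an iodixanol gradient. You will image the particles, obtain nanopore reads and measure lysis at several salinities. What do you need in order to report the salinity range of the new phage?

Assemble all clean reads de novo and count the complete viral genomes, each with its own terminase and structural genes. Use DNA from nuclease-treated, purified particles of the stock going into the salinity assays, since a gradient band represents only itself.

Serial purification and matching particles cannot supply that count. Two dissimilar genomes can persist through repeated plaque picking and cesium chloride banding with just one visible particle form. That is known from a single freshwater cyanophage stock, so whether it applies to your host and dilution scheme needs checking.

Inspect every viral contig and map the reads back. Unmapped viral reads may belong to a scarce member, while consistently mixed bases beyond the usual nanopore errors may mark merged relatives.

If several genomes appear, design specific PCR primers for each and test separate endpoint lysates and uninfected host. A positive host suggests a prophage or contamination. Report the salinity range for one phage only if one genome explains the viral reads without consistently mixed bases. Otherwise, report it for the stock.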